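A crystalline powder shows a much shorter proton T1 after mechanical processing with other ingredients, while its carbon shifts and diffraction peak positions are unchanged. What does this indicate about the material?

Most likely, the crystal form is intact, but processing has produced smaller crystallites, defects or a little amorphous material. These mobile regions relax quickly, and proton spin diffusion lets them relax the surrounding crystal. A small fraction can therefore shorten T1 greatly without moving any peaks.

Close contact with a rapidly relaxing ingredient can do the same, provided mixing reaches tens to hundreds of nanometres. Check the ingredients for paramagnetic salts, since even a little copper(II) chloride, milled in dry, can shorten T1 greatly without changing the form. Absorbed water or paramagnetic metal from the equipment is also possible. To distinguish these:

1. Process the compound alone under the same conditions, and compare it with an unprocessed blend. A similar drop in the compound alone points to size or damage.
2. Measure each ingredient's proton T1 through its own carbon signals. Convergence of previously different values supports intimate mixing, and a shared T1rho suggests mixing over a few nanometres.
3. Look for broadened peaks, a diffraction halo or a glass transition in DSC. Recovery of T1 after gentle annealing also supports disorder.
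4. Dry a portion and remeasure to test for water. If you used steel media, repeat with zirconia to test for contamination.

The T1 change alone does not measure amorphous content. It can, however, accompany faster dissolution and poorer chemical stability, so remeasure after storage if either matters.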